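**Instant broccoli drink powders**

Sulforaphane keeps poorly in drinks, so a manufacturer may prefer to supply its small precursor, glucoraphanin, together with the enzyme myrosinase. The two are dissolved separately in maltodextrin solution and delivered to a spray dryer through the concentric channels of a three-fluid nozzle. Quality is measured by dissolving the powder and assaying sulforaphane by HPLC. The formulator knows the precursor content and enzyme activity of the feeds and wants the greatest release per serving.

Begin with glucoraphanin in the inner channel and myrosinase in the outer. Enclosing the enzyme seems protective, but it places the catalyst where water lingers. A small precursor can probably diffuse there and react before drying ends. For garlic alliinase, this outweighs drying damage, and an enzyme core sacrifices a fifth or more of the yield.

The benefit is unconfirmed for myrosinase and may disappear if the reaction is slow or the droplet surface damages the enzyme. Prepare both arrangements, therefore, and judge their sulforaphane release against an equivalent blend of separately dried components.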